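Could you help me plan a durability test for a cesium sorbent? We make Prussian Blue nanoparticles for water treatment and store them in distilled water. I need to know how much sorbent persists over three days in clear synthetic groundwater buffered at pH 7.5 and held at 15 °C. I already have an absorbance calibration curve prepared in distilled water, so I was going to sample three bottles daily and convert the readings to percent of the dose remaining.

Measure each bottle immediately after mixing the particles into the groundwater, ideally inside a minute, and call that its 100%. Your calibration curve would undercount the sorbent. Near your pH, the absorption band shifts to shorter wavelengths and loses something like a fifth of its height within seconds. This is a reversible response to pH, so the curve would report intact particles as missing.

Here is how I would run it.

1. Cool the groundwater to 15 °C beforehand, and zero the instrument on a portion without particles.
2. Scan a spare, freshly mixed sample to locate the maximum in groundwater. It will probably lie near 685–690 nm. Use that wavelength for all three days.
3. Start the bottles one at a time, so that you can dose, mix and read each without delay. Any other groundwater recipe or pH needs its own starting readings.
4. Follow the first few minutes closely. A slow decline means your first value is adequate. With a rapid one, extend the groundwater curve back to the time of dosing and use that intercept.
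5. At each sampling, calculate percent remaining = 100 × (groundwater absorbance now) / (that bottle's groundwater absorbance at mixing), with blanks subtracted.
6. Log the pH each time, since a wandering pH changes the color even without sorbent loss.
7. Keep a distilled water bottle purely to check storage stability.

The size of the initial drop is not established for your sorbent, so measure it yourself. You can also adjust a just-mixed portion back to the pH of your stock and rescan, accounting for dilution. Getting the original spectrum back supports reversibility, and a deficit points to actual loss. Watch for cloudiness, because aggregation can inflate absorbance.

Your result will estimate how much pigment persists after dosing. It will not reveal earlier damage or directly measure cesium capacity.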